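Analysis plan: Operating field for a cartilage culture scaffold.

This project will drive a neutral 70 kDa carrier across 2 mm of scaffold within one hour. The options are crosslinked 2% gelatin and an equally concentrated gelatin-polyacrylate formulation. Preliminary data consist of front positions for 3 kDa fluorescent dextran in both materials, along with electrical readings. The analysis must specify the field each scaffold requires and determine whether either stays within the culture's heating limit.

Fields calculated from the preliminary data could be half of what gelatin needs and about 50% more than the blend needs. Larger tracers can move more slowly in dilute gelatin but faster once polyacrylate is included, so these errors compound to roughly threefold between scaffolds. Because this behavior is thinly documented and not seen consistently across labs, we will test it directly.

We will measure neutral 3, 10 and 70 kDa dextrans in complete culture medium, in at least three channels per material and size. Current, resistance and length will give E = IR/L. Equal periods with and without current will give μ = (v_on − v_off)/E.

Each material will have its own size curve, free to rise or fall, and scaffold ratios will be reported by size. An upward curve will trigger a tracer charge check without automatic exclusion.

The required field will be 0.002 m/(μ × 3,600 s), using the 70 kDa mobility in m²/(V·s) and propagating its uncertainty. Heating will be assessed at that field.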